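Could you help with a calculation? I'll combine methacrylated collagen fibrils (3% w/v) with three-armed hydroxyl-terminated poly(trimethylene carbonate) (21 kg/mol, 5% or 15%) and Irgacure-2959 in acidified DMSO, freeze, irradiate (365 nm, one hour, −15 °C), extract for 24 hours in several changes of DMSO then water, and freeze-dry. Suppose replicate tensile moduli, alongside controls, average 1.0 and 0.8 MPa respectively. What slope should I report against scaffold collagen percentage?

The feed compositions are 3/(3 + 5) = 37.5% and 3/(3 + 15) = 16.7% collagen by dry mass. Those would give a slope of 0.2/20.8, or about 0.01 MPa per percentage point, provided the polymer stayed in the scaffold.

However, hydroxyl-terminated poly(trimethylene carbonate) has no polymerisable double bonds. Irgacure-2959 will crosslink the methacrylated collagen, but the polymer will remain essentially unattached, apart from any minor radical grafting. It is soluble in DMSO, so 24 hours of extraction with solvent changes should remove most of it from a porous scaffold. Both formulations will probably end up close to pure collagen. The modulus difference, if it exceeds replicate scatter, could reflect the polymer's influence on pore structure or collagen crosslinking before it washed out.

Check the extracted dry mass against the collagen input, and measure residual polymer by its carbonate band near 1740 cm⁻¹ in FTIR. To make a true hybrid network, methacrylate the polymer's end groups first.

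You should not report a slope against scaffold collagen percentage from these data. Report the two moduli by feed formulation, with their measured final compositions.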